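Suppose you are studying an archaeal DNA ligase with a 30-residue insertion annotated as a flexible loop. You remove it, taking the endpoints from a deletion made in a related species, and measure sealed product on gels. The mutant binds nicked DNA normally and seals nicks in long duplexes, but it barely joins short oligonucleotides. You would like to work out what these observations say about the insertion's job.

A deletion's activity reflects everything that was removed, and an annotated loop can contain two different things. One is a mobile body. The other is an ordered hinge at either edge, which may hold the substrate in position. Borrowed endpoints can remove both, so one missing hinge contact can look like a need for thirty residues.

Your controls fit either cause. Other contacts can keep DNA bound even when it is badly aligned for catalysis. Likewise, a long duplex may tolerate a lost contact that a short substrate needs. It follows that you must vary body and hinge independently.

1. Locate the hinges by mapping both endpoints onto a DNA-bound structure of this ligase or a homolog, marking nearby substrate contacts. Lacking a structure, mark conserved edge residues, especially arginine and lysine.
2. Remove the body alone by deleting within the disordered, variable interior and sparing every marked residue.
3. Test for rescue by restoring only the suspect residue to your original deletion. If none stands out, shorten that deletion from each end separately.
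4. Remove the contact alone by changing each suspect to alanine in the intact ligase.
5. Titrate all versions beside wild type on the short substrate over a thousandfold range, since a single concentration can hide large differences. At equal conversion and time, divide the mutant concentration by the wild-type concentration.

If the hinge is responsible, this ratio will be near one for the interior deletion and add-back, but high for the alanine mutant. The body is then dispensable in this assay. If deletions that spare the hinges still impair a folded ligase, the body probably contributes. In that case, mutate its conserved residues in combination, since they may cover for one another.

Direct evidence for single-residue rescue is narrow, so let these constructs decide, and repeat the comparison for any other loop or activity.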